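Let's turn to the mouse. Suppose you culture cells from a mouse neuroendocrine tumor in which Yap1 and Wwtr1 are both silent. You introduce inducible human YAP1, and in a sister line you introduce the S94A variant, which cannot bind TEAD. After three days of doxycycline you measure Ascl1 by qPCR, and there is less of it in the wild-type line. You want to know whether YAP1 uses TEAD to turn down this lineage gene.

Now, which line moved? Wild-type might have gone down, the mutant might have gone up, or both. Your two numbers cannot tell you.

Remember that S94A keeps its other interaction domains. In virus-positive Merkel cell carcinoma, wild-type YAP1 roughly halves T antigen transcripts, yet the mutant can increase them. WWTR1 and its mutant behave likewise. Use the mutant as your baseline there and you inflate the repression. That evidence comes largely from one human line, so you have to find out what happens in your mouse cells.

Build a third line with GFP in the same vector. Split every line into induced and uninduced cultures, and take the log2 ratio of their Ascl1 levels. Subtract the GFP value from the wild-type value, then separately from the mutant value. Give each a two-sided test.

If only wild-type falls, you have support for TEAD-dependent repression. If both fall alike, think about stress or a TEAD-independent route. And if the mutant rises, report that as an activity of its own, even when those cells grow perfectly well.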